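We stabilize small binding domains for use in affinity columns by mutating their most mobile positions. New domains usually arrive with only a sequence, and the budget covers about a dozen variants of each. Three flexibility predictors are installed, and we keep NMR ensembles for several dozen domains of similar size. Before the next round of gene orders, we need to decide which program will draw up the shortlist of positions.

1. Derive a profile from each ensemble by averaging residue RMSDs over overlapping ten-residue superpositions, so that rigid-body swings do not count as local mobility.
2. Enter a fourth candidate that ranks sequence-predicted coil highest, strand next and helix lowest. Simply taking the best of three programs could select one that only finds loops, and you would spend variants on meaningless differences among loop positions.
3. Compute each candidate's Spearman correlation per domain, averaging ranks for ties. Subtract the simple rule's value from each program's and apply a Wilcoxon signed-rank test, because a small lead may be luck.
4. Let a program set the shortlist only if it significantly exceeds the rule. Otherwise, spread the variants across predicted loops.
5. Cross-validate a combination if programs succeed on different domains, since their strengths may be complementary.
6. Run CABSflex on the known structures to set expectations. About 0.7 is a tentative upper reference, so allow for some wrong picks.
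7. Measure each variant's stability, because ensemble spread partly reflects missing restraints and does not show which substitutions will help.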